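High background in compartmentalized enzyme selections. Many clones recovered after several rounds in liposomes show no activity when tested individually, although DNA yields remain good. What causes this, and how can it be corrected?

The likeliest cause is inactive genes hitchhiking with active ones. Large liposomes hold a disproportionate share of the DNA, so co-encapsulation is common even when average loading looks safe. Aim for 0.1 to 0.3 templates per liposome, calculated from measured sizes, and remove or gate out large vesicles and aggregates.

Next comes recovery that doesn't depend on the encoded enzyme. Remove external DNA with DNase before lysis, and check the expression mix for contaminating activity. If product leaks between liposomes, dilute them, shorten the incubation or add an external scavenging enzyme. Even charged products such as nucleotides may escape, and about 30 mol% cholesterol can reduce this by tightening lipid packing.

Recovery PCR can also favour deletions and create chimeras, so good yield says little about selection. Use minimal cycles, gel-purify the full-length band and reclone into a fresh backbone.

To distinguish these, run each round's DNA on a gel to look for shorter products, then do one mock selection with active and inactive genes at 1:100. Compare mixing before encapsulation with pooling separately made liposomes, and include an inactive-only sample. Poor enrichment only with premixed DNA indicates co-encapsulation, high inactive-only recovery indicates background, and inactive recovery boosted by active neighbours indicates exchange, which is easier to see in a 1:1 pool.

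Check that wild type works in your individual assay, then restart from the last round with good pooled activity, testing about 24 clones per round.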